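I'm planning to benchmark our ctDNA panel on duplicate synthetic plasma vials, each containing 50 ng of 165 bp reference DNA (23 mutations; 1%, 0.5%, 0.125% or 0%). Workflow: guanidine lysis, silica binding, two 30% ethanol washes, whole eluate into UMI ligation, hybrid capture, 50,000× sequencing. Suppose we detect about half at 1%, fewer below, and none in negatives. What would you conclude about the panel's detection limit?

At face value, detecting half the mutations at 1% puts the detection limit above 1%. But 50 ng is roughly 15,000 haploid genomes, so each mutation starts with about 150 copies at 1%, and 19 even at 0.125%. Could extraction lose enough to matter? Ordinary recovery of 50–80%, followed by typical ligation losses, would still leave dozens of mutant molecules at 1%. Missing half suggests only a few survive.

Your washes could do that. DNA stays on silica during washing because the ethanol is concentrated, usually 70–80%. At 30%, once the guanidine is rinsed away, short fragments rehydrate and come off, so two washes would probably discard most of your input. Sequencing to 50,000× would just reread the survivors, and clean negatives say nothing about recovery.

I would switch to 80% ethanol, quantify the eluate, and compare unique UMI depth against 50 ng of reference DNA put directly into ligation. As written, the result would most likely reflect DNA lost in the washes, leaving the panel's own limit unmeasured.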